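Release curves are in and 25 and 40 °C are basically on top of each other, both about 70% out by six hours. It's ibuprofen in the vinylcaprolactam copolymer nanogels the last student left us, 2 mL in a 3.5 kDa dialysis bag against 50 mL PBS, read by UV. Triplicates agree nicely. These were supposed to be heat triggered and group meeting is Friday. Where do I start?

Start by running free ibuprofen through the same bag at both temperatures, with the same dose and stirring. My bet is that you're measuring the membrane, which can take hours to pass even free drug. If the curves match yours, the assay can't see a trigger. Switch to a 50 to 100 kDa membrane, or spin aliquots through centrifugal filters at the test temperature, checking drug recovery.

Next, the drug may barely be bound. Ibuprofen is ionised at pH 7.4 and can leave as soon as it meets PBS, or it may have leaked in storage. Spin-filter the stock and a fresh PBS dilution, and read the filtrates. If it's mostly free, reload and try pH 5, where it should bind better, keeping below its solubility. If you need pH 7.4, a neutral hydrophobic drug is the better fallback.

Finally, inherited gels may not switch between 25 and 40 °C, since comonomer, drug and salt all shift the transition. Run DLS or turbidity on loaded gels in PBS from 15 to 55 °C, then choose temperatures either side. If there's no transition, make a fresh batch. Check the old one by NMR before reusing its recipe, as a fast-reacting hydrophobic comonomer may have left the particles short of vinylcaprolactam.

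Do the filtration and temperature ramp while the bags run, and include empty gels, if you have any, as a UV blank. For Friday, overlay the free drug curves on yours and present the trigger as unresolved until those controls are in.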